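Lineage trees are used to estimate how fast a clone of cells has grown. If a rough tree's branching order is frozen while its dates are fitted, growth can be greatly overestimated, perhaps because wrongly placed cells can be accommodated only by a burst of early divisions.

Extraction curves predict how much product pressurised carbon dioxide will wash from a plant. Giving all conditions the same final yield overstates what a weak solvent recovers with extra time, possibly because some product stays bound. Both calculations treat an unknown as settled and pass the mistake downstream.

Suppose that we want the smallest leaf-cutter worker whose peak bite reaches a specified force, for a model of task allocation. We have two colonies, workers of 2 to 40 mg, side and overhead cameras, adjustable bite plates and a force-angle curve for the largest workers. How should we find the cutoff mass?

It would be easy to treat that one curve as settled too. Like the branching order or the final yield, it would pass on its error, here to the cutoff. Small ants, gaping widely, would be credited with force they lack, and the cutoff would come out too low.

The reason is that the strongest angle probably depends on size. Estimates, available for just one species, are near 65° for the smallest workers and 50° for the largest, so a wide gape need not handicap a small ant. Record eight or more workers per size class at several spacings, standardise direction and leverage, and fit each class's optimum from its anatomy and bites. Correct to peak with these separate curves, then read the cutoff from the regression on mass.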